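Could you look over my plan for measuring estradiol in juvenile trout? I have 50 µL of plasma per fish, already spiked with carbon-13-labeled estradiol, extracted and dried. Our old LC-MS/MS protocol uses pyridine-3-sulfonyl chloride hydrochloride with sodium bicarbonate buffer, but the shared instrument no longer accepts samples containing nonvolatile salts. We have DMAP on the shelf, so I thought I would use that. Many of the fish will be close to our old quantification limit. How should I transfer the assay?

Replace the buffer with quinuclidine in acetonitrile. It can give as much product as carbonate buffer, whereas with your reagent you should expect DMAP to give only around two fifths as much. At the same noise, that would raise your quantification limit about 2.5-fold and put many of your fish below it. Your labeled standard would correct the calculated concentrations, but it cannot bring back a peak that is too small to measure.

The evidence for this choice comes from one laboratory, so work through these steps on spare plasma first.

1. Add the sulfonyl chloride and quinuclidine free base in acetonitrile to the dried extract. Use enough base to neutralize the HCl released, plus one extra equivalent because your reagent is a hydrochloride.
2. Begin with 15 minutes at 60 °C. These are dansylation conditions, so they need confirming with your reagent.
3. Vary the base concentration and time in replicate spiked extracts, and settle where the product signal levels off.
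4. Derivatize equal amounts of estradiol using carbonate buffer, since even a poor reaction can level off. Desalt both sets identically before they go on the shared instrument.
5. Calculate 100 × (product area with quinuclidine)/(product area with buffer), and aim for about 100%. Use absolute areas, because your labeled standard reacts alongside the analyte and their ratio conceals losses.
6. Infuse preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time indicates ion suppression, while low yield without a dip points to poor conversion.
7. Divert the early-eluting base to waste, and establish the quantification limit in trout plasma.

Matching the buffer does not prove complete conversion, so measure leftover estradiol if you need to know that. Your DMAP remains useful with the activated aryl fluoride MPDNP-F, as the right base depends on the reagent.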